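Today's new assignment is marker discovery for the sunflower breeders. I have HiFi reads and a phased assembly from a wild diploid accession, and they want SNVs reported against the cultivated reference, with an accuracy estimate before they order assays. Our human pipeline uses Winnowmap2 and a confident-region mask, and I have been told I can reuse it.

Wild sunflower will contain sequence this reference never had. Its reads can align convincingly inside the mask, doing more damage than polyploidy would, so being diploid is no protection. Despite their tie in humans, I expect minimap2 to beat Winnowmap2 on F1, though limited evidence means scoring both. I'll also simulate reads from the wild assembly at 10-fold and 30-fold, retain those originating mostly in regions aligning one-to-one, and compare calls against the unfiltered run. Recovered precision that no longer sinks with depth would implicate misplaced reads.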